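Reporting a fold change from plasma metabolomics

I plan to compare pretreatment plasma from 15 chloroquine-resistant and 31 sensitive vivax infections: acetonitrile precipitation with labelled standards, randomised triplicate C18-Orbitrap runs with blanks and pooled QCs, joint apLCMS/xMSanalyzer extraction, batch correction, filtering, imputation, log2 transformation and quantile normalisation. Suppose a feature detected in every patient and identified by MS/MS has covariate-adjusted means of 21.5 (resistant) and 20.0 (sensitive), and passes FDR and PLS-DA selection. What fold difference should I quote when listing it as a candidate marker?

The adjusted difference is 1.5 on a log2 scale, so I get a ratio of 2 to the power 1.5, or about 2.83. Before quoting it, I want to know whether processing could have produced it.

Could peak detection, noise removal or alignment create the gap? They can mishandle individual features, but here they would have to do so nearly threefold and in line with resistance status. The samples are randomised and extracted jointly, so the software has no obvious route to treating the groups differently. Detection in every patient also means that imputed values aren't driving the means, and MS/MS identification argues against a noise peak. I don't find that explanation credible here.

Could the scale be distorted? Quantile normalisation can alter differences, especially among the most intense features, and electrospray response need not be exactly proportional to concentration. But these are all pretreatment plasmas from the same kind of infection, so their overall intensity distributions should be similar, and nothing given suggests saturation. That is a reason to describe the result as relative signal, without applying any correction.

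I would quote about 2.8-fold higher in resistant than in sensitive infections, described as the covariate-adjusted ratio of geometric mean normalised intensities (log2 difference 1.5), with its back-transformed confidence interval. That is an appropriate discovery estimate for a candidate marker, and a targeted assay in new patients would later establish the concentration ratio.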